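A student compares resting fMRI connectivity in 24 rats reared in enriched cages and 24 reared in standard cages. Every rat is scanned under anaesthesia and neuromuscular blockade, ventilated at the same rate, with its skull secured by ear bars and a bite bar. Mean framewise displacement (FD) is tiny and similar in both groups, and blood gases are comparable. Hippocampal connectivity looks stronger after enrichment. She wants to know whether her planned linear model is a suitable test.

**Question 1. How do these data arise, and what does FD represent here?**

The scanner collects a series of brain volumes, and connectivity is the correlation between regional signals over time. Software aligns the volumes, estimating three translations and three rotations for each. FD sums the absolute changes between successive volumes, with rotations converted to distances using a radius suited to the rat. Even a motionless head gives small positive values, because image noise and field changes from ventilation affect the alignment.

**Question 2. When would similar mean FD be false reassurance, and is this such a case?**

It can mislead when subjects are free to move in different ways. Among awake people, one group might make rare jerks and another might fidget continuously, with equal averages but different effects on connectivity. One would then adjust for several principal components of the traces' size, spikiness, spectrum and persistence, and test for remaining motion effects.

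These rats, however, are under neuromuscular blockade with their skulls fixed. They cannot jerk or fidget, so rearing cannot have given them different styles of moving in the scanner. Extra components would mostly describe measurement noise and use up degrees of freedom. The ordinary motion check is sufficient.

**Question 3. How should she finish the analysis?**

She should go ahead with her model. First, she inspects the images and alignment plots for equipment faults, and applies the same preprocessing to every animal. Second, she correlates the time series of her prespecified regions and converts each correlation with Fisher's transform, z = arctanh(r). Third, she regresses z on housing group and any planned covariates, accounting for shared cages. Fourth, she corrects for the number of connections tested. Finally, she reports the differences with confidence intervals, alongside mean FD and blood gases. A reliable difference can be read as an effect of housing on connectivity under this anaesthetic.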